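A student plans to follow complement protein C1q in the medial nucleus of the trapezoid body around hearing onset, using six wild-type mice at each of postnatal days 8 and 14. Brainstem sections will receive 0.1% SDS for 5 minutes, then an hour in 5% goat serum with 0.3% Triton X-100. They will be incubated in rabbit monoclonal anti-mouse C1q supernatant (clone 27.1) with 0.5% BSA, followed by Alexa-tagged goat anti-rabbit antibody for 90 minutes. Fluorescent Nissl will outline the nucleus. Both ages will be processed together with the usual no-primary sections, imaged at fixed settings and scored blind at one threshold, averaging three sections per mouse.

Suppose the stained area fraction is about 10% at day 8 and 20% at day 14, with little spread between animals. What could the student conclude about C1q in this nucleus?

Indirect immunofluorescence marks where the primary antibody binds, and the brief SDS treatment helps expose its epitope. With shared processing and one threshold, area fraction measures how much of the nucleus carries staining above a fixed brightness.

Could the signal be something other than C1q? Serum blocking limits nonspecific sticking, and the no-primary sections would reveal secondary binding or autofluorescence at either age. They do not test the primary, but this is a monoclonal against mouse C1q, a protein normally present in developing brain. To create the difference, it would have to recognize an unrelated target that is both widespread and increasing over these six days. Nothing here suggests that, and background common to both ages would not produce the rise.

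The student can conclude that C1q immunoreactivity increases in this nucleus between days 8 and 14, covering about twice the area fraction, consistently across six mice per age. This supports a developmental rise in C1q around hearing onset, although doubled coverage need not mean exactly twice as much protein.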